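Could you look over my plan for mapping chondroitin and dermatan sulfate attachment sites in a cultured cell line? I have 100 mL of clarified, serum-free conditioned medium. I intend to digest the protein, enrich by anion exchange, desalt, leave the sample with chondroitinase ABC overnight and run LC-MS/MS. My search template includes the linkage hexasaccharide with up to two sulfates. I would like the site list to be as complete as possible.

Add a nuclease step between desalting and chondroitinase. Even clarified, serum-free medium contains nucleic acids, and your column will concentrate them. They can slow the lyase so much that overnight digestion leaves chiefly octasaccharides, which your template cannot match.

Dissolve the desalted material in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2, and let benzonase act for two hours at 37 °C. Follow with heat inactivation and ultrafiltration washes. The retained material is then ready for chondroitinase.

Widen the template as well. Keep the hexasaccharides and add 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da on serine for octasaccharides with zero to three sulfates. Initially include three further increments of 379.1115 Da and optional sialic acid at 291.0954 Da. Drop forms for which you find no convincing spectra.

Finally, carry one aliquot through without benzonase and compare remnant lengths, combining all charge states, adducts and sulfate losses. I cannot predict your gain, since the evidence is slim and a sample low in nucleic acid may already digest well.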